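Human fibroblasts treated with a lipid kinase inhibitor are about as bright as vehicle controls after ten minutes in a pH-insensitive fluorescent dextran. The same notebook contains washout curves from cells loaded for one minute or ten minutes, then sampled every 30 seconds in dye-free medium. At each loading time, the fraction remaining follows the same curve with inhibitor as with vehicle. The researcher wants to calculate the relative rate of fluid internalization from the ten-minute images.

Every endpoint signal is the sum of the tracer that entered at each earlier moment, weighted by the fraction still inside. For a steady entry rate J and a single pool emptying with rate constant k, that sum is F = J × (1 − exp(−kt))/k.

Dividing treated by control therefore gives the ratio of entry rates multiplied by a ratio of retention factors. Trouble arises when exit is fast and the drug changes it. Better retention can then offset poorer entry, and separating them requires a pulse of about one minute plus an efflux assay.

Here the washout curves coincide, including those for newly internalized dextran. Both groups have the same retention factor, which cancels however long the pulse lasts:

F(treated)/F(control) = J(treated)/J(control).

The ordinary calculation is therefore correct. Subtract background from the ten-minute images, average the fluorescence per cell, and divide treated by control within each experiment. Report that ratio with its uncertainty across experiments. A value near one means that entry is unchanged within that precision, and no shorter pulse is needed.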